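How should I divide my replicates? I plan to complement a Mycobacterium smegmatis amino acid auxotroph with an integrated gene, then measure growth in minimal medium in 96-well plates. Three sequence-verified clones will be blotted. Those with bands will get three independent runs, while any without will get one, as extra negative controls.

Best answer: You are assigning expected performance from expression, but performance often plateaus at low expression. Lipid raft assays have a comparable ceiling: weakly and strongly associated proteins both withstand cold detergent, and so look alike.

A trace of your enzyme might likewise support full growth. Your "negative controls" would then thrive, and you might blame the medium. That is a suspicion until you compare them with the uncomplemented mutant.

In the related M. marinum, an esxB/esxA complement can restore near-normal intracellular growth without detectable EsxA, probably because little is needed. An empty lane thus doesn't establish mutant-like growth. Give all three clones at least three independent runs beside wild type, and use the uncomplemented mutant as your negative control.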